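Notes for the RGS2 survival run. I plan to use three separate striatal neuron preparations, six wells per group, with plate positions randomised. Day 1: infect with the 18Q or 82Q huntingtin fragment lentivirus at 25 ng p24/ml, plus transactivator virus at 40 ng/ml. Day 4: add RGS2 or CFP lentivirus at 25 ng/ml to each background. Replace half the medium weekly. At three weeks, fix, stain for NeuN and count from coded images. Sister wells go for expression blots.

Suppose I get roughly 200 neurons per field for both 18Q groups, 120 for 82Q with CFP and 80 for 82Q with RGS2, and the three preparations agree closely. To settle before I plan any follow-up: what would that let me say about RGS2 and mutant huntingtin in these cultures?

Let's follow a neuron from plating to the count. It first meets the huntingtin and transactivator viruses, then a third virus, for a total of 90 ng p24/ml. Could that load, or a harsh RGS2 batch, kill it? To explain our result, it would have to remove a third of the neurons. But every group gets the same dose, and the same RGS2 virus leaves 18Q cultures at 200, level with CFP. A contaminant that harms only 82Q neurons is conceivable, but nothing here points to one.

Next, our neuron makes the huntingtin fragment. If RGS2 raised fragment production, or CFP lowered it, we would be comparing different doses of the toxic protein. That would probably take a sizeable shift, which the sister blots should reveal. We should read the 18Q lanes too, because some 82Q protein aggregates and gets left in the pellet or at the top of the gel.

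Finally, the neuron must stay attached through feeding and fixation, and still carry NeuN. Dead cells wash away or lose the marker, as we intend, but a sick, living neuron can also lose enough NeuN to go uncounted. Could RGS2 simply suppress the marker or loosen attachment? We would then expect fewer neurons with 18Q as well, and we see no drop. Any NeuN loss confined to 82Q cultures most likely reflects the injury we set out to measure.

So we could say that RGS2 overexpression worsens mutant huntingtin fragment toxicity in these striatal cultures, measured as NeuN-positive neurons remaining at three weeks, without detectable toxicity in the 18Q background. Survival falls from 60% to 40% of control, a further loss of one third. That leaves open the mechanism and whether lowering endogenous RGS2 would protect, which makes knockdown a sensible follow-up.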